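Screening stool DNA for bile acid genes is meant to reveal whether gut bacteria can perform a particular conversion. In short bowel syndrome, several such genes turn up with hardly any product, probably because bacteria lacking the pathway carry close relatives of them.

Lipid profiles are meant to identify who left ancient faeces. However, specimens with a human profile can hold abundant dog DNA, possibly because dogs shared human food. The mechanisms differ, but both tests assume that a signature has only one source.

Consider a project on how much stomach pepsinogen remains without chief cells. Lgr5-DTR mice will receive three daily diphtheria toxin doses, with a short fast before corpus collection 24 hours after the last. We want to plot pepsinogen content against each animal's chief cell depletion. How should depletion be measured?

Using Lgr5 would make that same assumption in newly injured tissue, where additional sources can inflate a signal. Surviving gland cells would resemble the other bacteria or the dogs. Depletion would be understated, and pepsinogen might seem to vanish from cells that were still present.

Lgr5 mRNA can stay unchanged at this harvest even when almost no chief cells remain, probably because survivors upregulate it. Not every laboratory finds this, so check it in your animals. Build the plot from sections stained for gastric intrinsic factor (GIF), taking depletion as 1 − (GIF-positive cells per gland ÷ vehicle mean), and verify cell loss by histology.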